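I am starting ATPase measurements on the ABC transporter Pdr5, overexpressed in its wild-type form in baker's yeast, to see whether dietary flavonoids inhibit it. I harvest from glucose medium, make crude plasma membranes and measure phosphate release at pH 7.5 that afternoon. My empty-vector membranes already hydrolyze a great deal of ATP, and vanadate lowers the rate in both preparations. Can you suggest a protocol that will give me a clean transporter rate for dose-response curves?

Much of that empty-vector activity is probably the proton pump Pma1, which your quick handling of fed cells preserves. Vanadate inhibits both Pma1 and Pdr5, so it cannot separate them. Your biggest gain will come from suppressing the pump beforehand. Starvation takes away about four fifths of its activity and frozen storage about half, and the combination can leave none measurable.

1. Grow the transporter and empty-vector strains together. Wash the cells and starve them for an hour in ice-cold water.

2. Prepare membranes and reserve portions for protein assays and gels. Assay a little of each preparation fresh for reference.

3. Freeze single-use aliquots at −20 °C for 4–10 days and thaw them once. Pma1 loses activity even with 20% glycerol. Your transporter may also lose some, up to about half, so match storage times throughout.

4. Pilot the empty-vector membranes with no inhibitor, 400 µM vanadate and 40 µM oligomycin in parallel wells. Include fresh, unstarved membranes as a positive control. Residual Pma1 equals the drop caused by vanadate minus the drop caused by oligomycin. If the two drops agree within replicate scatter, Pma1 is undetectable, even though vanadate still has an effect. This check fails in membranes carrying an oligomycin-resistant transporter variant.

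5. Size the reactions using nmol phosphate = specific activity × mg protein × minutes. Try 10 µg for 60 minutes at 30 °C, with 0–100 nmol standards and several points below 10. Reduce protein or time if Pdr5 exceeds that range.

6. At every flavonoid concentration, subtract the rate of identically handled empty-vector membranes from the rate of transporter membranes. Keep the solvent constant and fit your curves to those differences.

Evidence for the size of these losses is limited, and undetectable does not mean completely inactive. Purified membranes, storage at −80 °C or an assay near pH 6 may leave considerably more Pma1 activity, so let your own fresh and thawed readings confirm the suppression.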